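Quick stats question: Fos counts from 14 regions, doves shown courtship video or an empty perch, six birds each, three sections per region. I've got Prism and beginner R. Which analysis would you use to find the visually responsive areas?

I'd use one Welch's t test per region with false discovery rate (FDR) correction, all in Prism.

1. Divide each bird's summed counts by the area sampled in each region, since your n is six birds per group.
2. Log transform the densities, adding a small constant throughout if there are zeros.
3. Enter regions as rows in a Grouped table, with birds as subcolumns.
4. Run multiple unpaired t tests with Welch's correction and a 5% FDR.
5. Plot individual birds and report fold changes with confidence intervals, because modest responses may miss significance.

If counts are low with many zeros, use a negative binomial model per region (glm.nb in R's MASS package), with log area as an offset. Score cooing, bowing and steps if you filmed the birds, since courting back or just walking can also induce Fos. Before calling a region visual, plot its Fos against movement and check that courtship viewers exceed similarly active controls.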